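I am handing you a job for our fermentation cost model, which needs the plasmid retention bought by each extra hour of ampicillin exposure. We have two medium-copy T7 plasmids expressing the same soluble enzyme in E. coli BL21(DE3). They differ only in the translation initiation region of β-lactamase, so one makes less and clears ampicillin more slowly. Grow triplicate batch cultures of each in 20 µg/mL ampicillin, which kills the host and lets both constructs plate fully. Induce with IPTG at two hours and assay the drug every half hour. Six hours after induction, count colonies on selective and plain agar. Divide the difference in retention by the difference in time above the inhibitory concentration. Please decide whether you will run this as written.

The calculation credits the whole retention difference to time under ampicillin, so my decision turns on whether these plasmids could differ in retention even if the extra hours bought nothing.

The weaker construct might form fewer colonies on selective agar and mimic plasmid loss, but you say both plate fully. Differences in the product or replication origin are excluded because those are identical. Clearance is measured directly, so we need not assume that the exposure differs.

What remains is the change used to slow clearance. Making and exporting less β-lactamase may lighten the load on plasmid-bearing cells, reducing the advantage of cells that lose the plasmid. The slow-clearing culture would then show both longer exposure and better retention, without one causing the other. That burden may be small beside T7 expression, but induced cells have little spare capacity, and growth differences compound. Lower resistance could also favour cells with more plasmid copies while the drug lasts, delaying later loss. Full plating does not establish equal growth in liquid. Since each construct has only one exposure history, neither triplicates nor drug assays can separate these effects from duration.

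Would drug-free cultures of both plasmids rescue the comparison? They would reveal a simple burden difference, but miss one that depends on the drug. There is also a risk that both constructs clear this modest dose before induction, since β-lactamase generally destroys ampicillin quickly. You would then be dividing by a short, coarsely measured interval that precedes the strongest advantage for plasmid-free cells. Changing exposure directly within one construct avoids both problems.

I will not run it as written. I am confident that the ratio would be ambiguous, though unsure how large its bias would be. I will use only the plasmid you intend for production, splitting each of three starter cultures into a single-dose arm and arms topped up to stay inhibitory until two and four hours after induction. With your induction, drug assays and plating unchanged, the cost model will get retention against measured exposure in cells that are otherwise the same.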